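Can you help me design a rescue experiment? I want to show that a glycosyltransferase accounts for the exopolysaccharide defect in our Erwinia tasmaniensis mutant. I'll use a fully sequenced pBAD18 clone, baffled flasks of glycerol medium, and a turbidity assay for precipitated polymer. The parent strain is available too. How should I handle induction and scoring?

A cloning error would be the first fear, but your sequencing excludes it. Be more wary of equating a gene that's off with a protein that's absent, because a remainder can do real work. Mouse kidney cells keep the transporter LAT4 for weeks after its gene is deleted, so early tests can understate its importance.

Your remainder would come from promoter leakage, and subtracting it as background could erase the rescue. Leakage alone can restore Erwinia exopolysaccharide, while 0.2% arabinose can cut it to mutant levels. That rests on one gene and has no known explanation, so test both conditions.

Split arabinose-free starters of parent and mutant, each with clone or empty vector, into zero and 0.2%, avoiding glucose. Compare density-corrected yields at similar growth phase. Repeatable rescue without inducer is complementation. If inducing the clone hurts the parent as well, set aside the mutant's failure at that dose.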